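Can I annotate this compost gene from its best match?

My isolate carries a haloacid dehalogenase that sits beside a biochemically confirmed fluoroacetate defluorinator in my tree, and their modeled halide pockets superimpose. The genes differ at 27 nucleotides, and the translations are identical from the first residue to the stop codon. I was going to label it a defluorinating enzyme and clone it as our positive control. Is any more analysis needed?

Go ahead with both. A shared pocket or neighboring branch can mislead when two homologs differ elsewhere in the protein, especially at the C-terminus, because those differences can change whether fluoride is released. That is when you would want a full-length sequence classifier trained on assayed enzymes. Your nucleotide changes are all synonymous, however, so you have the very protein that was characterized.

Check that the reads support the whole coding region, then transfer the annotation, citing the reference accession and noting 100% amino acid identity over the entire length. Clone the complete reading frame, preferably with the same tag placement as the characterized construct, and sequence the insert. Confirm soluble expression, since codon changes can affect yield. As with any new control, run it once with fluoroacetate beside an empty-vector sample and fluoride standards before relying on it.

Limit the annotation to the substrates demonstrated for the reference. Whether the compost isolate itself expresses the gene and degrades fluoroacetate is a separate question, which a culture assay can answer.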